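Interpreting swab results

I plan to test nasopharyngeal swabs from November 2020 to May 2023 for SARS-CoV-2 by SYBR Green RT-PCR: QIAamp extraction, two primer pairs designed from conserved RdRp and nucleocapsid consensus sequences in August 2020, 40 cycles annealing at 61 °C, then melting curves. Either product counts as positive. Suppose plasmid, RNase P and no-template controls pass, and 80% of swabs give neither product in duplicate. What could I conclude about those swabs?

An assay designed in August 2020 relies on later viruses retaining the primer sites of early ones. This collection spans Alpha, Delta and several Omicron lineages, so some sequence change is expected, particularly in nucleocapsid. A mismatch near a primer's 3′ end, or a deletion beneath it, could delay or abolish amplification at 61 °C.

To turn a clearly positive swab negative, however, such changes would have to disable both primer pairs in the same virus. Variants in this period differed from early sequences at roughly a hundred positions or fewer in 30,000, with changes concentrated in spike and RdRp remaining well conserved. Most single internal mismatches are tolerated, so occasional weakening of one target is plausible, while loss of both is unlikely. A substitution within an amplicon would usually shift its melting peak by less than about a degree, leaving the product visible. Aligning the primers against the circulating lineages would readily identify any exception.

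The method also relies on intact RNA and working reverse transcription. A plasmid tests neither, and RNase P can amplify from co-extracted human DNA. A general failure would nevertheless be hard to reconcile with viral products in the other 20% of swabs. It would become a serious concern only if positives disappeared from particular runs or storage batches. Meanwhile, RNase P supports adequate recovery of human material and the absence of gross inhibition.

The 80% can therefore be reported as having no detectable SARS-CoV-2 RNA, and most are likely to be true negatives. Variant escape is unlikely to explain an appreciable share. As with any swab PCR, a negative result does not exclude an infection sampled very early, very late or below the detection limit.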